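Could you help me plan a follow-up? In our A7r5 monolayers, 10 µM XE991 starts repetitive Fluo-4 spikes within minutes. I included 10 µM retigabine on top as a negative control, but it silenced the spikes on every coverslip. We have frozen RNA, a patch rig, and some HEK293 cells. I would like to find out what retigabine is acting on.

It may be acting on Kv7 channels. Your control assumes that 10 µM XE991 leaves no current to enhance, but Kv7.5-containing channels can retain about half of theirs. Retigabine can then raise the current beyond its starting size, although it does little for blocked Kv7.4. Spiking shows only that you removed enough current to reach threshold.

1. Run quantitative PCR for the Kv7 subunits on your RNA, and support it with immunostaining. Do not rank subunits by brightness, since antibodies differ.

2. Estimate the unblocked fraction as u = 1/(1 + concentration/IC50). Use 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. Substitute measured inhibition when you have it, because the formula tends to overstate the Kv7.5 remainder.

3. Multiply u by retigabine's fold enhancement at the relevant voltage. A product near or above one suggests reversal through Kv7. If half remains, doubling it is enough.

4. Give most of your effort to voltage clamp. Record Kv7 current in vehicle (Iv), XE991 (Ix), and the combination (Ir), then calculate (Ir − Ix)/(Iv − Ix). Full rescue gives one. Express Kv7.4 in your HEK293 cells as a sensitive comparison. If you also express Kv7.5, it may need Kv7.3 to give usable current.

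5. Follow membrane potential and Fluo-4 together in the A7r5 cells. Rescue should repolarize them as spiking ends, and it should fade as you increase the block. Pursue another target, such as calcium channels, if silencing survives block that you have confirmed is nearly complete.

Expect little rescue if sensitive subunits dominate, and none through Kv7.1, which retigabine does not open. Reports from other groups are mixed, and the overshoot comes from transfected heteromers at −20 mV, so test it in your own stock. Even clear rescue leaves room for an additional off-target action.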